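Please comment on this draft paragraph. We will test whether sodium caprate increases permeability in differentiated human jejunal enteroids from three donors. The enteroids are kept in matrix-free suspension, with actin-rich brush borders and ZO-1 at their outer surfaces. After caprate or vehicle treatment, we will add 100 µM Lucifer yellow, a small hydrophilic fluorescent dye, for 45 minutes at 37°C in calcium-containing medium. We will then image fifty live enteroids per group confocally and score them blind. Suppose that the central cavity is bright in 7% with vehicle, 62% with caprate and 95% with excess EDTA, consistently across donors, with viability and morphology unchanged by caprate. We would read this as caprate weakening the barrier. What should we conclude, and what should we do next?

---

Your reading depends on a bright cavity meaning that dye has crossed the epithelium. The outward brush borders and ZO-1 indicate apical-out enteroids, so caprate and dye meet the surface that normally faces the gut contents, and the cavity lies on the basal side. Lucifer yellow crosses intact membranes poorly. Exclusion by most vehicle enteroids and entry into nearly all EDTA-treated ones show that the assay distinguishes closed barriers from open ones.

Could caprate bring along something else that fills the cavity? Killing or rupturing enteroids would do it, but unchanged viability and morphology argue strongly against that explaining a rise of 55 percentage points. Increased endocytosis at 37°C should mainly produce spots inside cells, which confocal sections distinguish from a filled cavity. There is no matrix whose penetration could differ between groups, and blind scoring with agreement across donors makes observer bias or one fragile culture unlikely.

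Caprate can also bind calcium, which deserves thought because calcium removal is how EDTA opens junctions. However, your dye incubation takes place in calcium-containing medium, where the vehicle group stays tight. Any calcium binding during treatment would be a way in which caprate weakens the barrier, and your claim does not specify a mechanism. The same applies to mild membrane perturbation, a known property of this fatty acid. These would matter if you claimed a direct action on tight junctions, but neither undermines what you have written.

I am therefore confident in your interpretation, and it needs no additional control. You can write that caprate, at the concentration and exposure tested, increased epithelial permeability to Lucifer yellow in enteroids from all three donors, raising the proportion with dye-filled cavities from 7% to 62% without detectable changes in viability or morphology.

Go ahead with the paragraph and report that result. The natural next experiment is to wash caprate out and add dye to separate samples after increasing recovery times, to learn whether and how quickly the barrier reseals.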